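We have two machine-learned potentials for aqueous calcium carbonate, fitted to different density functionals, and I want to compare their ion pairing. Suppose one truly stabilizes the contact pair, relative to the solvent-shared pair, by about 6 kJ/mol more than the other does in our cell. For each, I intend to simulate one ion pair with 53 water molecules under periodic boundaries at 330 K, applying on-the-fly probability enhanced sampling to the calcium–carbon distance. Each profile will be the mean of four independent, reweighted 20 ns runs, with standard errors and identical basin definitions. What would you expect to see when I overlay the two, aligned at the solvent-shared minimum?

Aligning the profiles removes their arbitrary constants, so the gap at the contact minimum measures the difference in contact versus solvent-shared stability. The question is whether anything else contributes unequally.

The cell is only about 12 Å across, placing the solvent-shared minimum, near 5 Å, just inside half its width. Periodic images can distort that region, and need not do so identically for two potentials. However, the stipulated 6 kJ/mol already applies to this cell, so those effects matter only when extrapolating to dilute solution. The radial entropy term essentially cancels if treated identically.

Sampling errors do not cancel, and one functional may give slower water exchange. Nevertheless, exchange around calcium typically takes tens to hundreds of picoseconds, so 80 ns of enhanced sampling per model should give many crossings and errors of roughly 1 kJ/mol or less.

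The overlay should therefore show the curves meeting at the solvent-shared minimum, with one contact well about 6 kJ/mol deeper, clearly beyond the error bars. At 330 K, that means a roughly ninefold larger contact to solvent-shared population ratio. Barrier heights and well shapes may also differ, so integrated basins will give the most accurate comparison.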